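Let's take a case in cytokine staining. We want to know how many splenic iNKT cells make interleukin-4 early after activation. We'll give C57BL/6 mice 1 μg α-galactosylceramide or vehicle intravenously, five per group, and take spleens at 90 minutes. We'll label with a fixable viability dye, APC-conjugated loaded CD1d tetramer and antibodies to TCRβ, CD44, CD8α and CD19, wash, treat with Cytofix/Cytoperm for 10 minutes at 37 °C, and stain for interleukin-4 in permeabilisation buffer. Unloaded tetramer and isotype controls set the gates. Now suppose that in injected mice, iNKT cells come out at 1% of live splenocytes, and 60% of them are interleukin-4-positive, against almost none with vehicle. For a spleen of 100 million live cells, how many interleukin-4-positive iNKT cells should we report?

Fixing at 37 °C is warmer than usual, so we might wonder whether our surface staining survives. To alter the count, the treatment would have to dim iNKT cells enough to drop them out of the gate. However, the tetramer and antibodies are already bound, so we do not need their targets to remain recognisable after fixation, and APC and other common fluorophores tolerate ten minutes at this temperature. Slight dimming would leave the population distinguishable. We therefore take 1% of 100 million to get one million iNKT cells, and with 60% positive and negligible vehicle background, we report about 600,000 interleukin-4-positive iNKT cells per spleen.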